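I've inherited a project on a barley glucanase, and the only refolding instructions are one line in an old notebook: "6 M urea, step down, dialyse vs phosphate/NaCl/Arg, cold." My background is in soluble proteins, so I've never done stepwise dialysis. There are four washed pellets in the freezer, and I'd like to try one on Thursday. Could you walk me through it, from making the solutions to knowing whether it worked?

You'll dissolve the pellet in urea, then lower the urea gradually so the protein can fold, with arginine limiting aggregation. The note omits concentrations and pH, so these are my starting choices. Use half a pellet, and allow until Saturday.

1. On Wednesday, make and chill 3 L of 20 mM sodium phosphate, 150 mM NaCl and 0.2 M arginine hydrochloride (42 g/L), adjusted to pH 8. Shift the pH if it is within a unit of your construct's calculated pI.

2. On Thursday, use this to make 500 mL baths containing 4, 2 and 1 M urea (120, 60 and 30 g), plus 25 mL at 6 M (9 g). Don't heat them, as urea forms cyanate, which modifies proteins.

3. Resuspend the pellet in 5 mL of the 6 M solution with 5 mM DTT. Rock for an hour at room temperature, spin at 20,000 g for 20 minutes and keep the supernatant. If little dissolves, use 8 M urea.

4. Measure A280 and dilute a portion to 10 mL at 0.2 mg/mL in the 6 M solution. Save a gel sample and load rinsed 10 kDa tubing, leaving room for swelling.

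5. Dialyse at 4 °C with gentle stirring against 4 M for three hours, 2 M overnight, 1 M through Friday, then two urea-free baths, the first overnight. If your enzyme has disulfides, include 1 mM reduced and 0.2 mM oxidised glutathione from 2 M onwards.

6. Spin again, measure soluble protein and run input, supernatant and pellet on a gel. Recovering 20% is respectable.

7. Confirm folding with a reducing sugar assay near pH 5, against a boiled control. Use barley beta-glucan for a 1,3-1,4-glucanase or laminarin for a 1,3-glucanase.

Check which arginine your predecessor stocked, because unadjusted free base gives a pH around 10, which may itself limit aggregation. If it was that, run a second bag with 50 mM base (8.7 g/L), added after setting the phosphate to pH 8 and left unadjusted, and compare total activity. Keep it cold, as alkali speeds damage by urea, and skip this bag if your pI is near 10, as it is for some barley glucanases. If dialysis gives mostly precipitate, try dripping the concentrated stock into 50 volumes of cold buffer.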